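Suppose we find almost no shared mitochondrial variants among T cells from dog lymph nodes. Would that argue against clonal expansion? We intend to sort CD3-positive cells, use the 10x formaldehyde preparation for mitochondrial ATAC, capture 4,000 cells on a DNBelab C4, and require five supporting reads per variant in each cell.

Your inference rests on an absence, measured with a preparation moved between platforms. If preservation makes DNA harder for the new chemistry to copy, real sequences slip below the detection threshold.

Formaldehyde depresses mtDNA recovery from cell lines on C4, possibly through crosslinks that hinder PCR. Should dog lymphocytes share that problem, variants would miss your five-read cutoff and related cells would appear unrelated.

I'd move to cold absolute methanol before interpreting a negative. On C4 it roughly quadruples the mitochondrial share in cell lines and strengthens transcription start site enrichment, although your cells need their own test. Run one sorted sample with each fixative, giving the methanol portion 1 mL for 10 minutes on ice and a cold PBS wash before permeabilization. At matched sequencing depth, check whether mitochondrial coverage rises and shared variants emerge.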